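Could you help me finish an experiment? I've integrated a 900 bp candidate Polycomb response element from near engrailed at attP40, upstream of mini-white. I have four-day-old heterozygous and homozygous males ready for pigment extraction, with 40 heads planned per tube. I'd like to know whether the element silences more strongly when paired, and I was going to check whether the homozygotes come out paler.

Paler homozygotes would be qualitative evidence, but that test can miss silencing. Depending on the site, homozygosity can raise mini-white pigment well beyond twofold, leaving room for a silenced line to double anyway. Here is my plan.

1. Put your vector, minus the 900 bp, into attP40.
2. Extract four-day-old males of both zygosities from both lines.
3. Work out heterozygote pigment over homozygote pigment for each line.
4. Divide the candidate's ratio by the empty vector's, keeping all four uncertainties.

A quotient convincingly above 1 shows pairing-sensitive silencing at attP40.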